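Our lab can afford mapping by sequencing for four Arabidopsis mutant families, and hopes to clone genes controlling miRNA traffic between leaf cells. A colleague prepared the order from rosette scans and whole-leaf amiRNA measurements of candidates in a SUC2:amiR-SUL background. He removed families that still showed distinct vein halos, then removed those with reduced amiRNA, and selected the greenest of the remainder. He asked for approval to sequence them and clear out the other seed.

Approving this order could spend the budget on mutants that cannot carry out silencing while throwing away those that cannot move the RNA. Halos can outlast a defect in secondary plasmodesmata, because companion-cell RNA also enters the phloem, mostly through primary channels, and unloads in young leaves. The abundance filter is unsafe too, since a movement mutant may have roughly a third less amiRNA.

He should keep all the seed and rebuild the shortlist.

First, obtain a clearly bleached, fertile, single-locus ATML1:amiR-SUL line. This matters most, because RNA made in the chlorophyll-poor epidermis must cross secondary plasmodesmata to bleach the blade. Check that tagged mesophyll P19 reduces bleaching and that a binding-defective version does not.

Second, cross in the candidates, including the rejected ones, and recover homozygous mutants without the SUC2 transgene. Divide chlorotic area by total rosette area and look for partial regreening against the parent at the same reporter dose.

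Third, divide mesophyll amiRNA by epidermal amiRNA. Retain low-abundance families whose ratio is below the parent's, using a hemizygous reporter to show what reduced supply alone does. While the crosses grow, he can compare epidermis/vasculature ratios in the existing SUC2 plants.

Fourth, require normal AGO1 loading. Give priority to families with parental target mRNA in epidermis but elevated levels in whole leaves.

Finally, test arrival by immunoprecipitating mesophyll P19 and normalising the captured amiRNA to miR159. Measure carboxyfluorescein movement across the leaf and count plasmodesmata between layers, since the genes may govern general trafficking. Normal graft transmission is no reason to drop a family.

The epidermal reporter's advantage has been seen in very few mutants, so he should record both phenotypes. Crossing also cannot recover mutants overlooked in the original screen, which would take fresh mutagenesis of the ATML1 line.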